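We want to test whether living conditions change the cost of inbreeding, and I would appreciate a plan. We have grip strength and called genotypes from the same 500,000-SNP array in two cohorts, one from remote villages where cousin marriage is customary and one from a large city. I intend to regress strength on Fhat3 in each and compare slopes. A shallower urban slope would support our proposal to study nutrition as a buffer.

First replace Fhat3 with F_ROH: sum each person's homozygous runs above 1.5 Mb, in kilobases, and divide by 3,000,000. Refit each cohort with age, sex and ten principal components, then compare those slopes.

With mostly rare causal recessives, coincidental homozygosity at common markers leaves Fhat3 only about var(F_ROH)/var(Fhat3) of the slope. That fraction should be smaller in the outbred city, so identical biology could look like nutritional buffering.

Support for this varies between labs, so calculate the ratio and fit both measures jointly in each cohort before drafting the proposal.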